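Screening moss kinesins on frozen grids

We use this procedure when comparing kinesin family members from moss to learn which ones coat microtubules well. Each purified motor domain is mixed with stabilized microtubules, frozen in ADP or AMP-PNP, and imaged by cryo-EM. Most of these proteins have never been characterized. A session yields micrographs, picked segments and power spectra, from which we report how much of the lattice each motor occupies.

Ranking by the 80 Å layer line could label a good binder as poor. The line reports order as well as occupancy, so a full coat wobbling axially by 15 Å RMS resembles half a coat.

1. Image bare and saturated wild-type controls alongside the samples, because they set the scale.
2. Align and sum undamaged segments in real space. Ignore apparent decoration when picking, since selecting for it inflates coverage.
3. Average along the axis and scale to the tubulin wall, matching defocus and protofilament number so that profiles are comparable.
4. Integrate the outer density, M, over a wide band, because wobbling spreads it out. Coverage is C = (M − M_bare)/(M_saturated − M_bare).
5. Compare C with the spread among saturated replicates. Substantial density with a weak line means disordered binding and passes.
6. Check such samples and doubtful rejections by co-sedimentation in matching buffer and nucleotide, including a microtubule-free tube. C still needs validation, and very mobile heads can escape averaging.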